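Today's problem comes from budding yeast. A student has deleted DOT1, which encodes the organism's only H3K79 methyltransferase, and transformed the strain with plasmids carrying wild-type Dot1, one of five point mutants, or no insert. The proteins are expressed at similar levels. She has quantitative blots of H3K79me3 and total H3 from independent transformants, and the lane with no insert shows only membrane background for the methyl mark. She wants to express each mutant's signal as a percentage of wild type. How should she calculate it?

The usual approach takes empty vector as zero, and it can subtract too much when a paralog compensates in the knockout but recedes once any assembling protein is restored. That situation calls for a catalytically dead rescue as zero. Here, however, Dot1 is the only enzyme that makes the mark, so there is no compensating activity for a rescue to displace. Empty vector is the right baseline. Normalize each signal to total H3, calculate 100 × (mutant − empty)/(wild type − empty) within each replicate, and report the mean and spread.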